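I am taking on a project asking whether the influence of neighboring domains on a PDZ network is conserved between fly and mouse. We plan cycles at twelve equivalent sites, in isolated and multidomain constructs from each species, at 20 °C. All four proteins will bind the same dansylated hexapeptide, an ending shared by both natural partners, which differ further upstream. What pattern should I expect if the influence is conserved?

The whole comparison runs through one shortened, modified probe. That looks like good control, but a coupling arises from protein and probe jointly, and holding the probe constant leaves its contribution invisible.

My first thought is that the same sites should gain coupling in both multidomain proteins. Yet I might also get that pattern if both respond alike to a dansyl hexamer, which neither animal contains. I would then announce conserved rewiring that might not hold with either natural tail. Strong couplings far from the binding site can be lost when such a peptide is lengthened, even with affinity nearly intact. With no known cause, I cannot predict which of our sites, if any, would go.

The pattern worth calling conserved is one that also survives extension. I will order about fifteen residues of each species' own partner, with the same label and substitution, and rerun the interesting cycles plus near-zero controls on that species' two constructs. Only between-construct differences that persist at both lengths, in both species, will count as evidence of a conserved effect of the neighbors.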